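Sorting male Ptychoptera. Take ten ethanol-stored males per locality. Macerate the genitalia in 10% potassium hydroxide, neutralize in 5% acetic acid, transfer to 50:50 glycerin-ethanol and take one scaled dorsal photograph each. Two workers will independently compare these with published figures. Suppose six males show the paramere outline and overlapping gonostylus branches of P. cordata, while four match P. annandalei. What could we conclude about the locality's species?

My first thought is that six of one form and four of another suggests two species living together. But I need to ask what these characters measure. A paramere's outline and the overlap of gonostylus branches are both projections of curved, three-dimensional structures. Branches lying at different heights can cross in one view and separate in another, and a tilted plate can look broad, narrow, rounded or notched.

How much movement would that take? My rough estimate is that a few tens of degrees, perhaps less for overlap, would do it. Macerated genitalia lying loose in glycerin-ethanol could easily vary that much, and the gonostyli also articulate, so even a level capsule doesn't guarantee the same pose. The effect could be as large as the whole diagnostic difference.

Does agreement between the two characters reassure me? It helps little, because one tilt changes both together. The two workers see the same photograph, so they would share its error, and a scale bar fixes only size. The published figures also capture particular poses, which may themselves account for the apparent difference between the named species.

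I couldn't conclude that both species occur here. One species seen in different orientations could readily give this split, so I would record two provisional appearances. I would then rotate each specimen, photograph matched dorsal, lateral and posterior views, and compare dissected parameres and gonostyli in a fixed orientation. If one male can reproduce both figures, these characters fail. If differences persist, ideally supported by COI sequences and comparison with types, two species become credible.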